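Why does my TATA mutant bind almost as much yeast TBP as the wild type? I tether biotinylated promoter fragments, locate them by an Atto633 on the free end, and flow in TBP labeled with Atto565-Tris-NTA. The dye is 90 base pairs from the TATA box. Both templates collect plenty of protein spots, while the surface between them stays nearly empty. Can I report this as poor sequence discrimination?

It may be real, but first remove the Atto633. It reportedly attracts Atto565-Tris-NTA, which would mimic binding precisely at your DNA positions. Distance leaves the dye accessible, and bleaching leaves remnants attached.

Add a unique restriction site about six bases from your labeled primer's 5′ end. Map the DNA, digest in the chamber, wash, and exclude spots that still glow. Then add TBP and score the saved, drift-corrected positions.

Evidence for this sticking is thin, so compare cut and uncut mutant DNA using both labeled TBP and free label.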